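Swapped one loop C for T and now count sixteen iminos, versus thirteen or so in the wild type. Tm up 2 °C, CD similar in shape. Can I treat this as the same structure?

Not yet, although the same core is quite likely. Similar CD and a 2 °C gain fit that, but neither excludes a mixture.

If the sequence allows four tetrads, both may have them. Should that C pair with another over an outer tetrad, protonation exchange could erase the tetrad's iminos near neutral pH, and swapping in T could restore them. Cooling may not help, so test by taking the folded wild type through pH 6.5, 5.8 and 5.0 without reannealing. Integrals rising to sixteen protons, with the aromatics showing no refolding, would support a hidden tetrad.

With three tetrads, twelve iminos belong to the core, leaving four to explain.

1. The new T may pair or stabilise a cap, protecting additional loop iminos. Unlike neutral C, it has an imino of its own. Run 1Ds of both sequences in identical buffer at 5, 25 and 40 °C, since loop signals usually fade well before the core.
2. A second fold may be present. Look for fractional imino integrals and surplus thymine methyl or aromatic peaks. Heat to 95 °C for five minutes, then compare slow and snap cooling to see whether the proportions change.
3. Less likely, some has dimerised. In that case, diluting fivefold and reannealing should shrink the extra peaks relative to the rest.

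I'd count the methyls first, since you already have those data. If they show one species, overlay water NOESYs of mutant and wild type at about 250 ms, both at the lower pH if that restored iminos. Matching imino to H8 connections and syn/anti patterns, with shift changes mainly near the substitution, justify calling it the same fold. If it remains a mixture, stay with the wild type or substitute another loop position.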